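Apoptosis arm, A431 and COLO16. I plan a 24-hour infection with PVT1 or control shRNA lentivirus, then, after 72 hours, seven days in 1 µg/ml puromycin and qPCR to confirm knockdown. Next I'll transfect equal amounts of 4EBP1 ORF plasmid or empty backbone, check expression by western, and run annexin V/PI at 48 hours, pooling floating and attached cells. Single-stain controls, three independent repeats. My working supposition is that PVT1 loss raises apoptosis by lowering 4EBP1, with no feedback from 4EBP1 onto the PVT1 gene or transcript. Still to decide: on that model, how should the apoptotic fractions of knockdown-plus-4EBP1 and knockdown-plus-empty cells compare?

Let's draw the model as a chain: PVT1 goes down, 4EBP1 goes down, and apoptosis goes up. The plasmid supplies 4EBP1 from its own promoter, so we are re-entering the chain below the knockdown. If the fall in 4EBP1 is what kills the cells, replacing it should protect them.

Could we instead be seeing protection because the plasmid weakens the hairpin and PVT1 comes back? For that, PVT1 would have to recover substantially within 48 hours, and specifically in the ORF arm. Our hairpin is integrated and selected, and the 4EBP1 ORF should contain no PVT1 target sequence to act as a decoy. Both arms receive the same backbone and amount of DNA, and the model excludes feedback onto PVT1. Although 4EBP1 can restrain cap-dependent translation, the hairpin needs no translation, and existing silencing complexes are fairly long-lived. We can run a PVT1 qPCR at harvest, but this explanation is unlikely.

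We should also consider how many cells receive the plasmid, since the western averages over the dish while annexin V scores individual cells. If, for illustration, half are transfected, we can expect roughly half the possible rescue. Transfection will also add some death to both arms. These effects limit the size of the difference without reversing it, and pooling floating with attached cells keeps the dying population in our count.

So, on your model, knockdown-plus-4EBP1 cells should have a lower apoptotic fraction than knockdown-plus-empty cells in both A431 and COLO16, counting early and late annexin V-positive cells together. We expect the fraction to move towards that of control-shRNA cells given empty vector, probably without reaching it, while PVT1 stays low. A partial rescue would be fully consistent with your supposition.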